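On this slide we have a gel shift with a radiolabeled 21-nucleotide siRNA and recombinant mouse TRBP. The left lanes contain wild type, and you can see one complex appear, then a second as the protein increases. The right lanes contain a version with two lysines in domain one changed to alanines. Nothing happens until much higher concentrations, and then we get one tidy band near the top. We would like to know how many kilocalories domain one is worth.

Measure the size of that complex at several protein concentrations before you interpret any Kd. Choose at least three, running from the foot of the binding curve to the top, and put each mixture through gel filtration. Do the same for wild type, and blot the fractions so you know where the protein is. If the peak stays put, you probably have a defined complex. If it keeps getting heavier, the protein is probably multimerizing.

Why would a damaged protein build something bigger? These domains can bind protein as well as RNA, and perhaps a domain left without RNA grabs a neighbor. That explanation is unproven, but the warning stands: one tidy band can contain several proteins.

Your column needs two controls. Load the RNA by itself, because a stiff duplex elutes like a heavier globular protein. Then load the protein by itself, to learn whether it assembles without RNA. Your subunit counts will be rough, so turn to light scattering if you cannot decide.

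Now return to the gel. Cover subnanomolar through micromolar protein, and keep low and high wild-type lanes beside the mutant as landmarks. Slower migration is only a clue, since shape and charge count too. Next, add increasing cold RNA to complexes you have already formed. If the band drops to a faster complex, extra protein is probably moving onto the new RNA. If you get only free probe, you could have either a 1:1 complex or a stable oligomer.

Finally, you can do the arithmetic. ΔΔG equals RT times the natural log of mutant Kd over wild-type Kd, provided the stoichiometries match. If they differ, avidity could flatter the mutant, or sequestration could handicap it. Give apparent Kd values with sizes, and check against deletions you know are monomeric. And repeat the sizing for each new protein, tag or buffer, because the behavior may change.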